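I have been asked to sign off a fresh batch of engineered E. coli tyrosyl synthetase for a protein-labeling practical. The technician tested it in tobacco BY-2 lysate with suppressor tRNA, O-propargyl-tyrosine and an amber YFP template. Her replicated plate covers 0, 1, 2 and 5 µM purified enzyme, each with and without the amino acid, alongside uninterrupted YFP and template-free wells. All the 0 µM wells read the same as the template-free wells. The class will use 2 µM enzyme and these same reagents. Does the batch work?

The step that matters most is to look at what the lysate makes when it has tRNA and analogue but none of our enzyme. BY-2 can produce reporter that way with 4-azido-phenylalanine, probably because tobacco synthetases charge the suppressor. When that happens, even a dead batch gives fluorescence that depends on the amino acid.

Here the 0 µM wells containing O-propargyl-tyrosine sit at background. There is no detectable host contribution on this plate, so the ordinary comparison with and without amino acid will answer the question. I will go ahead with it.

1. I will subtract the mean template-free reading from every well to remove the lysate's own fluorescence.

2. I will compare the 2 µM wells with and without O-propargyl-tyrosine. The wells without it show how much readthrough natural amino acids support. A clear rise with it, consistent across replicates, means the batch is active.

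3. I will divide the corrected signal of the complete reaction by that of uninterrupted YFP. This gives the suppression yield and tells the instructor how bright the students' samples should be beside their positive control.

4. I will do the same arithmetic at 1 and 5 µM to see whether the planned dose is a sensible use of the stock.

5. If the instructor wants confirmation that the product carries the alkyne, I will click a fluorescent azide onto a sample and run it on a gel. That checks what was incorporated, and it also rehearses the class exercise.

I need no further reactions to decide whether the enzyme works. My sign-off will name the lysate lot, tRNA and analogue, since changing any of them would call for another look at the zero-enzyme wells. For this practical, I will pass the batch if it gives a reproducible, useful increase with the amino acid.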